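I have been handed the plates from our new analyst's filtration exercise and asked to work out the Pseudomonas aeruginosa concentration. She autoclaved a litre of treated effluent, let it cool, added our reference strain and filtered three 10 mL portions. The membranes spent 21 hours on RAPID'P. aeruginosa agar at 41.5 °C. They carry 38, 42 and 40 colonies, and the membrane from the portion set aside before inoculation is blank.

Do I need to confirm these before counting? With live effluent flora I would include brown colonies and restreak directly on the same agar, because roughly a quarter of presumptives then fail, almost all of them other species. But this effluent was autoclaved and received one known strain, and the blank is clean. There are no background organisms to weed out, so restreaking would tell me nothing useful. I will count every colony as usual. The mean is 40 in 10 mL, so I am reporting 400 CFU per 100 mL.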